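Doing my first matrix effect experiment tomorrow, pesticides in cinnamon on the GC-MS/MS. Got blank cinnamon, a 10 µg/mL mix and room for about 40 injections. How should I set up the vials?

Make two matching calibration series, one in solvent and one in blank cinnamon extract, and compare their slopes. Spike after extraction and cleanup so that recovery losses don't enter the result.

Prepare and pool about 8 mL of blank extract. Dilute 200 µL of your mix to 2 mL for 1 µg/mL, then make working solutions at 50, 100, 250 and 500 ng/mL. Add 100 µL of each of these five solutions to 900 µL of extract or the same solvent, giving 5, 10, 25, 50 and 100 ng/mL. Make a zero for each series with plain solvent, for twelve vials altogether. Add any internal standard equally.

Start with a fresh liner, four priming injections of spare extract and both zeros. Run the ten standards from low to high, alternating solvent and matrix, three times over, with a solvent blank after each pass. That makes 39 injections. Splitting each standard among three insert vials avoids evaporation through pierced caps.

The percentage matrix effect is 100 × (matrix slope / solvent slope − 1). Use raw areas, since an internal standard can hide the effect. Enhancement is usual in GC, and anything beyond ±20% generally calls for matrix-matched calibration. Cinnamaldehyde can overload the early chromatogram, so check retention windows on your first matrix standard, and try fivefold diluted extract if peaks are distorted.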